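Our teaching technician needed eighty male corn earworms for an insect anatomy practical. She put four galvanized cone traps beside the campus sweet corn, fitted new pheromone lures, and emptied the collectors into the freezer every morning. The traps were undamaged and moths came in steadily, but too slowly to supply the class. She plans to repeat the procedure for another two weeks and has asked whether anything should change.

Her baiting is sound, but gray metal stands out poorly from corn, and these moths seem to use brightness as well as smell on their nighttime approach. She should tie white cheesecloth around the cones and, separately, the collectors, without blocking the way in. A severalfold increase is possible, but she should budget for less than half again. To learn her own gain, she can wrap two traps first, pair each with an identically baited bare one, exchange their places daily, and compare counts and shares of each pair's nightly catch.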